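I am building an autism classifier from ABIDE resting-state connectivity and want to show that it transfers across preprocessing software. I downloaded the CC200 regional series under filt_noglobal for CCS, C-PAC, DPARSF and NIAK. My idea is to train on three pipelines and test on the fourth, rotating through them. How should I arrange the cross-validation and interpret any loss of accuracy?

Your NIAK fold changes the frequency band as well as the software. ABIDE's NIAK series labelled as filtered duplicate the unfiltered ones, whereas the other three are band-passed, so lost accuracy would have an ambiguous cause.

Confirm this in your copy before training. Fetch nofilt_noglobal too, and calculate max|filtered − unfiltered| for each subject and pipeline. Zero means the option did nothing. Then plot power spectra using each site's repetition time. Real filtering strongly suppresses power above 0.1 Hz, while weak low frequencies could just reflect drift removal.

Apply one 0.01–0.1 Hz filter to all the unfiltered series and rebuild your features as arctanh(r). Hold out whole sites, so nobody appears in both training and testing. Run identical folds on the original and rebuilt features. The change in transfer loss estimates the mismatch's contribution.

Expect filtering to move connectivity by only a few hundredths in z, so a large pipeline gap will probably survive. If within-network correlations barely exceed between-network ones, check region order and alignment. Blame other steps only after varying them individually.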